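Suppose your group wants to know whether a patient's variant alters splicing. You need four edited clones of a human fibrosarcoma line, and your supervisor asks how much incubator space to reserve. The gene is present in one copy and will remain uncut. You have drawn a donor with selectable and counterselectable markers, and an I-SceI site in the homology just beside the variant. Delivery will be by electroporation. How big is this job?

The answer depends heavily on where the donor gets opened. Digesting it on the bench seems sensible because DNA ends promote integration. But you can lose about two thirds of your resistant colonies that way, and targeted clones may disappear altogether. Degradation during delivery is a plausible, unproven reason.

Begin by redrawing the donor. Edits close to the break tend to be lost, so put the site about 1 kb away, flanked by homology.

Next, let the cell do the cutting. Electroporate 10 micrograms of circular donor and about 13 micrograms of plasmid encoding nuclear-localized I-SceI in 0.8 mL.

Do this on a small scale first, at several plating densities. Include pre-cut donor and uncut donor without nuclease, and equalize total DNA with empty vector so that a carrier effect cannot mislead you. You need this pilot because the guidance comes from one line, locus and protocol.

For each condition, plate about 500 cells without selection. The fraction forming colonies is your plating efficiency. Divide resistant colonies by the product of cells plated under selection and that efficiency, and you have the integration frequency.

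Now work backward. Assume that one resistant colony in a thousand is targeted and that half of those keep the variant. Four edited clones then require about 8,000 colonies. Divide that by integration frequency times viable cells per dish. With 0.001 and 100,000, you need 80 dishes. Reserve extra room, because targeting can vary severalfold either way.

Then verify candidates by PCR across both junctions, since a donor can copy one flank and integrate elsewhere. Confirm that the unmodified locus product has gone, and sequence the variant.

Finally, remember that correct targeting leaves a duplication, which could itself disturb splicing. Counterselect for backbone loss and sequence again before you examine any RNA.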